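On a blot of unfolded proteins, an antibody against the enzyme PKM2 can give one clean band and seem to ignore the closely related PKM1. Used to fish folded proteins from a cell extract, it may catch both. Whatever comes up attached to PKM1 is then recorded as a partner of PKM2.

Whole cells can be misfiled too. When mouse marrow is cultured with the growth factor FLT3L, the surface profile used to recognise type 2 dendritic cells also fits precursors with a large appetite for antigen, making dendritic cells look hungrier than they are. In both cases, an identifier moved to new conditions gathers something extra, whose behaviour is ascribed to the intended target.

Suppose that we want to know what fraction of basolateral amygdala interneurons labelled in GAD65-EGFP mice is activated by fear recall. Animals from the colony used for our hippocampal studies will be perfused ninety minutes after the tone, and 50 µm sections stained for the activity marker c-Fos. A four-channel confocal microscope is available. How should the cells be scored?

The tempting rule lets one signal confer identity outside the place where it earned that trust, so any other population bearing it would contribute its own response. The reporter does the selecting, as the antibody and surface profile did, and c-Fos is the property open to misattribution. Green principal neurons would swell the interneuron count, and their activation could pass for recruitment of inhibition. Whether the percentage rises or falls depends on which class responds more.

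The admixture is substantial here. For reasons still unknown, roughly a third of this line's green cells in the basolateral amygdala seem to be principal neurons, despite its selectivity in cortex and hippocampus. The figure is provisional, and subtracting a third would not reveal which cells were active.

Give EGFP, c-Fos, CaMKII and an interneuron marker such as GABA a channel each. Establish the CaMKII-positive share of green cells in several mice, ideally confirming it with Slc17a7 and Gad1 hybridization. Classify each cell before viewing its c-Fos signal, report interneurons, principal neurons and unresolved cells separately, and test whether including the unresolved cells changes the conclusion.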